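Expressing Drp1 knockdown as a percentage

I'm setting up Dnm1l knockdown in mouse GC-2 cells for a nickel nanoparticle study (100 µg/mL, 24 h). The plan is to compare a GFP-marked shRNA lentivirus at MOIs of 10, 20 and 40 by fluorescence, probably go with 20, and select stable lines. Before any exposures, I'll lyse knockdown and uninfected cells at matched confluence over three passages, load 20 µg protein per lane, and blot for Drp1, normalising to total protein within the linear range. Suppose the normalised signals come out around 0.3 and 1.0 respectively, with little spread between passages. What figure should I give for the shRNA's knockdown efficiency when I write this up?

We can put the arithmetic up first: one minus 0.3 divided by 1.0 is 0.7. The signals are in the linear range, normalised to total protein and steady over three passages, and the cells have not yet met any nickel. What we need to decide is whether that drop belongs to the shRNA.

Our knockdown cells have been infected, made to express GFP and selected, while the reference cells have not. Could that history alter Drp1 by itself? It could somewhat, so let's try rough numbers. If infection and selection alone lowered Drp1 to 0.8, the sequence-specific knockdown would be about 63%. If they raised it to 1.2, we would get 75%. To bring our estimate down even to 50%, the procedure would have to remove 40% of the protein and keep it off across passages. That is unlikely for an abundant, constitutively expressed protein whose stress responses work largely through phosphorylation and recruitment to mitochondria, especially once the acute effects of transduction have passed. A hairpin directed at its transcript is much the likelier cause.

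We might also wonder whether 0.3 means that every cell retains 30%, or that some are strongly depleted while others escape. A blot cannot distinguish those, but selection and the GFP check should leave few untransduced cells, and the population average is the same either way. The percentage of green cells describes transduction, so we keep it separate from this figure.

We should report approximately 70% knockdown of Drp1 protein relative to uninfected GC-2 cells, normalised to total protein, giving the spread over three passages and the MOI used. A non-targeting shRNA line is the appropriate comparator for the later nickel responses, but the 70% figure stands with its reference stated.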